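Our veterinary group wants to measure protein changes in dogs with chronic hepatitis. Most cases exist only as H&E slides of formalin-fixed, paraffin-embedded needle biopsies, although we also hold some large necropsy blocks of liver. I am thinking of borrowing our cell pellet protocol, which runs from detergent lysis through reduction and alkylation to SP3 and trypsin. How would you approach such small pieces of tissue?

Settle the order of the steps on necropsy tissue before using any biopsies. In human FFPE brain stained with H&E, reducing and alkylating ahead of SP3 loses as much as 80% of the peptide, and cleaning up first restores it. Dog liver may behave similarly, so test it.

Cut matched sections, stain half with your H&E recipe, and divide each lysate in two. Run your protocol on one portion. Bind and wash the other on the beads, then reduce and alkylate in digestion buffer. Start with 10 mM DTT (50 °C, 45 minutes) and then 20 mM iodoacetamide (22 °C, 45 minutes, in darkness), before adding trypsin.

Judge by peptide recovered from equal amounts of liver. Protein counts from equal injections can look normal despite a large loss.

If staining lowers the reading in both orders, spike in a peptide standard to distinguish assay interference from some other loss. If it lowers neither, keep your protocol. If it lowers only the original order, wash the biopsy proteins on the beads first.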